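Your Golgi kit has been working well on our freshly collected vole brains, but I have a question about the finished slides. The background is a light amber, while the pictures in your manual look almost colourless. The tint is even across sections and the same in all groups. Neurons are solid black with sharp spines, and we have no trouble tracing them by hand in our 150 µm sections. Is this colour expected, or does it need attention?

Yes, a light, even amber background is normal and needs no attention. It comes from the chromium salts and development, and it shows more in thick sections like your 150 µm ones. Illumination and white balance can also make photographs look paler than the slides themselves.

Solid black neurons, sharp spines and easy tracing are what matter, so keep your protocol the same for the remaining animals. For cleaner pictures, set the white balance on a blank area beside the section and use the same settings for every group. Store the slides in the dark to preserve the contrast, and carry on tracing.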